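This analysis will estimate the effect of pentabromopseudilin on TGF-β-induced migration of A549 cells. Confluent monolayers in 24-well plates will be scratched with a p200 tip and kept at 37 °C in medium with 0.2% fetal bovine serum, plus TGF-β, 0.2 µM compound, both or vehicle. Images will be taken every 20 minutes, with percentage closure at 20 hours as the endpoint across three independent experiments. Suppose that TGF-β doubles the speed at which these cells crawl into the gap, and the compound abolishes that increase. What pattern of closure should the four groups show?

Percentage closure reflects how far the two edges advance relative to the starting gap. It should therefore track crawling speed, provided that the gap stays open and cell division contributes little.

The first concern is a ceiling, because faster cells cannot score above 100%. A p200 tip leaves a gap of roughly 500 to 900 µm, and A549 cells in low serum advance slowly, at a rough estimate of 4 to 8 µm per hour per edge. For a 700 µm gap, that gives about 25 to 45% closure in 20 hours, or 45 to 90% at twice the speed. The contrast would be compressed only if controls closed more than half the gap, and erased only if they closed nearly all of it. An unusually narrow scratch could reach the ceiling, but the images taken every 20 minutes would reveal this and allow an earlier comparison.

The second concern is proliferation. TGF-β restrains A549 division, so it could remove some growth-driven closure while increasing migration. To cancel a doubling of speed, however, the lost growth would have to contribute about as much as all basal crawling. These cells take roughly a day to double even in full serum, and confluence and 0.2% serum slow them further. Division might slightly reduce the difference, but it is unlikely to change the ranking.

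TGF-β alone should therefore give the greatest closure, approaching twice that of vehicle, while TGF-β plus pentabromopseudilin should fall back to about the vehicle level. Compound alone should also resemble vehicle, assuming it leaves basal movement intact, which that group tests directly. As a rough illustration, closure would be 30% with vehicle, 55 to 60% with TGF-β, 30% with compound and 30% with both.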